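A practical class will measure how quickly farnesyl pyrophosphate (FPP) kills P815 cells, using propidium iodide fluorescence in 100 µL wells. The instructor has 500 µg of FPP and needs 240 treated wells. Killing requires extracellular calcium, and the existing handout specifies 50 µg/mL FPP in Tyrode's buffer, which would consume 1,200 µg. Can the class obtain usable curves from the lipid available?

Fluorescence reports membrane failure, which requires both available FPP and calcium. Available FPP is roughly the amount added minus the amount precipitated, and calcium can promote precipitation. It follows that lipid should meet cells before calcium does. Therefore, incubate washed cells with FPP in calcium-free saline for 10 minutes, then add CaCl₂ to 2 mM and read. Expect the threshold to fall severalfold, to around 10 µg/mL, within the budget of about 20 µg/mL. This explanation is likely but unproven, so titrate with both orders in saline before class.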